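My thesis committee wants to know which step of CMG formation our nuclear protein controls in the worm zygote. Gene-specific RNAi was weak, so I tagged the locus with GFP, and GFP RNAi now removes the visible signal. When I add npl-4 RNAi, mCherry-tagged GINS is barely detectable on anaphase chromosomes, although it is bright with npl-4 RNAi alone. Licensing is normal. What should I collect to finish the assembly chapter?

Collect movies that begin as meiosis II ends. Your anaphase result could equally come from helicases that form but fail to activate.

Keep the GFP RNAi, drop the npl-4 RNAi, and add a histone marker distinguishable from your other tags. Include untreated embryos, cdc-45 RNAi for defective assembly, and mcm-10 deletion for delayed activation. Find the female pronucleus beside the polar body and record through decondensation. Waiting until migration misses the window.

Measure how long condensation lasts and how much GINS is enriched over nucleoplasm, letting the controls define your cutoffs. Both defects prolong condensation because unwinding normally opens these chromosomes. Absent GINS supports your assembly chapter, given normal licensing and a normal nuclear pool. Persistent GINS points to activation.

In the latter case, confirm CDC-45 binding, remembering that an mCherry tag may partly impair CDC-45. A strong block should also give no TIM-1 accumulation and few RPA foci relative to rnr-1 RNAi. EdU alone cannot decide, since either defect lowers synthesis.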